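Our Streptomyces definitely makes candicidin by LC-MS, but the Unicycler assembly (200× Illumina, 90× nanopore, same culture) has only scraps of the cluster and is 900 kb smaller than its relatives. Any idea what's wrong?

My best bet is that the DNA is there and Unicycler has lost it. It builds an Illumina graph first and uses the nanopore reads mainly to bridge it, so sequence missing from that graph often stays missing. GC-rich regions can drop out even at 200× average depth, especially with Nextera XT or heavily amplified libraries but sometimes with PCR-free ones too, and candicidin's repetitive PKS modules fragment what remains. This varies between labs, and some high-GC hybrids are nearly complete, so confirm it as below.

Reassemble from the nanopore reads with Flye, using --nano-hq for recent, high-accuracy basecalls. Drop reads under about 1 kb and keep the longest, since they span the modules. Polish with Medaka, then Polypolish, and rerun antiSMASH. Align the two assemblies at the nucleotide level to see what each lacks. Expect a linear chromosome, possibly with collapsed terminal repeats, and check the PKS genes for frameshifts, because polishing achieves little where Illumina coverage is poor.

While that runs, map both read sets to your closest complete relative and plot depth, including the candicidin cluster. Even nanopore coverage with Illumina holes points to library bias. Good coverage in both points to repeats or Unicycler's graph cleaning, and Flye should fix that too.

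If both sets are absent or very thin over one long stretch, the next suspect is a real deletion in all or most of that culture. Streptomyces readily lose hundreds of kilobases from their chromosome arms, where this cluster often lies. That is particularly plausible if the LC-MS was done on a different passage. Restreak the earliest stock, check several colonies by PCR and LC-MS, and extract DNA from a confirmed producer, splitting one culture for chemistry and sequencing.

If the cluster returns but the genome stays small, check completeness with BUSCO and confirm that your comparators are the same species by ANI. Many candicidin producers are S. albidoflavus, which at about 7 Mb is naturally small for the genus.

Should Flye leave the cluster broken, try a consensus assembly with Autocycler. I would only buy more data after that, and would choose PacBio HiFi, since more Illumina may leave the same holes.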